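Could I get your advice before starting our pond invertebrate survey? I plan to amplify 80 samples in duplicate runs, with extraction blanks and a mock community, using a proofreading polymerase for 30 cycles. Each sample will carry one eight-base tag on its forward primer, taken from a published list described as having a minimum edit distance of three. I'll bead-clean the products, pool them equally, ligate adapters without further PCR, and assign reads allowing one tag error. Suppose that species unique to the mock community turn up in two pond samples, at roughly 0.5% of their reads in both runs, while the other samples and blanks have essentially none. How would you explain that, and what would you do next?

Let me start with the pattern. General reagent contamination should reach the blanks, and random tag jumping should affect many samples. The same two samples in both runs suggests something tied to their tags, primer stocks or extracts.

Could sequencing or synthesis errors do it? If the tags really are three edits apart, a read needs two particular errors to come within one of the wrong tag. With equal pooling, you would need about one mock read in 200 to do that for each sample, which is far too many. But that assumes the list is as described. Some sets guarantee distance only for substitutions, and a deletion can also pull the first primer base into the eight-base window, making two tags look closer. Then a single error, helped by your one-error allowance, could plausibly give 0.5%. With only one tag, nothing would flag the mistake.

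I would calculate all pairwise distances now, including insertions, deletions and the adjoining primer bases, and see whether those two tags are the mock's nearest neighbours. Then I would reassign reads using exact matches only. If the stray reads mostly carry imperfect tags and disappear, misassignment explains them. If they persist with perfect, distant tags, I would reamplify with fresh primers to distinguish mixed primer stocks from contaminated extracts.

My leading explanation is leakage from overly similar tags, pending that check. Don't count those species as pond records, and before starting, replace any close tags and tag both ends with unique pairs.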